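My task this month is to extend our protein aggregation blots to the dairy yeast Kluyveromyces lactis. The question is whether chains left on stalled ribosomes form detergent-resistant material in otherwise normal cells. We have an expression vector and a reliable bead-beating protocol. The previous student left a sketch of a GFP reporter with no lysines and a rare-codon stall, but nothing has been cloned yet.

The sketch gets only halfway. Losing lysines lets a stalled chain evade Ltn1 and receive CAT tails from Rqc2, but enough protein must also accumulate. In baker's yeast, lysine-free GFP is scarce, and stalling it at rare arginine codons yields no visible aggregates in plain extracts. A blank here would tell me little.

I will use HA-tagged Protein A ZZ, which tolerates lysine removal, replacing each lysine with a host-preferred arginine codon and checking the junctions. A hammerhead ribozyme and in-frame GFP will follow, with no stop between them.

I cannot assume this transfers to K. lactis. My first blot will therefore compare stop-codon versions with and without lysines. If they are similarly strong, I will run the stalling versions, clearing at 1,000 g for five minutes, boiling in SDS and transferring the stack too. Only a smear far above the tailed monomer counts as aggregate, and it should require RQC2. Since nobody has separated the carrier's contribution from the ribozyme's, I will keep both.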